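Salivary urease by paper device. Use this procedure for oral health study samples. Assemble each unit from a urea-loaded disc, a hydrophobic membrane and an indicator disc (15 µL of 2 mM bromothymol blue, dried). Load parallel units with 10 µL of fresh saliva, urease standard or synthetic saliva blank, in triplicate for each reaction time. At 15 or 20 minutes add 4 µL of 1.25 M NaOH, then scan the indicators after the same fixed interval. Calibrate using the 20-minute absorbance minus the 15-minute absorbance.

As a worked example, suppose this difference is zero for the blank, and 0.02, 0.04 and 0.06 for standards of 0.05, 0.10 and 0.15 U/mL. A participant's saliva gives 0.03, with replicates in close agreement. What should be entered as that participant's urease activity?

Your standards give a slope of 0.40 absorbance per U/mL, so the question is whether saliva's five-minute difference means the same as theirs. Taking a unit as 1 µmol of ammonia per minute, 10 µL at 0.075 U/mL makes about 11 nmol by 15 minutes and 15 nmol by 20 minutes.

Saliva also brings its own ammonium, roughly a few millimolar, or a few tens of nanomoles per unit. NaOH releases that too, and it would badly inflate a single reading. Here, however, both timed units receive the same saliva, alkali and development interval, so the starting ammonium subtracts out. To create your signal, it would have to differ consistently between the paired units by about 4 nmol, and there is no reason it should.

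That subtraction does require the indicator to keep responding. The disc holds 30 nmol of dye, comparable to the background ammonium, so complete transfer and reaction could exhaust it. But your top standard also generates about 30 nmol by 20 minutes and shows no loss of proportionality. That suggests only part of the ammonia titrates the dye, leaving some headroom. A fully exhausted indicator would give a difference near zero, whereas yours is reproducible and mid-range. Partial compression remains possible in ammonium-rich saliva and would make the result low. Your existing scans will flag that possibility: only if the raw absorbances lie well above the top standard's would I repeat with diluted saliva.

Enter 0.075 U/mL, calculated as 0.03 divided by 0.40. No further ammonium subtraction is needed, and there is no volume correction because the sample and standards were loaded identically.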